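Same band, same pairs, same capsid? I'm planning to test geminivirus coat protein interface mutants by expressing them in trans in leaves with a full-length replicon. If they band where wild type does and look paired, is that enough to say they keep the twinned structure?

It isn't. In that system, interface mutants can band normally and make abundant adjacent isometric shells without detectable geminates. This is known for certain begomovirus mutants, so allow either form for yours. Banding mainly reflects composition and doesn't establish shape.

Run wild type through the same purification, dialyse the peaks and examine coded negative-stain electron micrographs. Count only pairs split by a straight, full-width line. Wild type should have some. Once it does, compare frequencies, and classify mutants lacking that line as interface-defective.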